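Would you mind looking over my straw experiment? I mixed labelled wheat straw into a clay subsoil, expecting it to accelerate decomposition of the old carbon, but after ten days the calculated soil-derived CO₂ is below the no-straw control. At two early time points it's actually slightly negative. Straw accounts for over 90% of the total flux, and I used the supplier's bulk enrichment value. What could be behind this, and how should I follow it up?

My best bet is that the bulk enrichment does not match the carbon being respired. Negative soil-derived CO₂ is physically impossible, and it means your measured CO₂ was more enriched than the straw value you assumed. When straw supplies 95% of the flux, underestimating its excess enrichment by about 5% erases the whole soil contribution, so you cannot yet tell the direction of priming.

I would consider these causes, in order:

- The straw may be unevenly labelled. Soluble compounds decompose first and can be more enriched than cell walls, especially after pulse labelling. Measure the bulk straw, a hot water extract and the residue, since this also checks the supplier's figure.
- There may be a calculation or measurement bias. Use atom fractions, correct for background CO₂, and check that standards cover your sample enrichments and concentrations. Dilute and rerun any samples outside that range.
- Some suppression may be real, because microbes can switch to fresh straw early on. That could lower the soil flux, but never below zero.

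Start by recalculating with the straw's excess enrichment varied by 2, 5 and 10% either way. If priming changes sign within a plausible range, report those dates as unresolved. Keep the negative values, since setting them to zero biases the total.

Then incubate the straw in carbon-free sand with a small soil inoculum and nutrients, and measure its CO₂ enrichment on the same schedule. This gives an approximate end member for each date. Early values above the bulk figure would support uneven labelling.

For the repeat, use uniformly labelled straw, at least five replicates, and add doses around a quarter and a tenth of the present one, aiming for straw to supply half the flux or less. Sample on days 1, 3, 7 and 14, then weekly for two to three months, because positive priming can emerge later. If uniform straw is unavailable, leach yours and remeasure it. Also check the subsoil for carbonate, which can add unlabelled CO₂.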